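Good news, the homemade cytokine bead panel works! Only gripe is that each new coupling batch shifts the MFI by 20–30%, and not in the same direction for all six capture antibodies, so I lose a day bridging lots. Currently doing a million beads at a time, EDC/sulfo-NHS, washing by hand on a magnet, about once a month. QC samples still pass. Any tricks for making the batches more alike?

The biggest win is to couple less often: make six to twelve months' supply per antibody in one go. Shifts in different directions suggest tube-to-tube variation in bead recovery or activation, and coupled beads often keep that long, refrigerated in the dark with BSA and azide.

1. Scale up to about 12 million beads, trying one antibody first. Start with your current antibody-to-bead ratio, typically 2 to 5 µg per million.
2. Reserve one lot of each carrier-free antibody, and measure its concentration after any buffer exchange.
3. Use single-use dry portions of EDC and sulfo-NHS, dissolved at the last moment. Stagger tubes so each gets the same 20-minute activation and wash time, since the active ester decays while waiting.
4. Standardise handling with low-bind tubes, timed magnet steps, brief bath sonication and rotation during coupling.
5. Count the finished beads and use equal numbers per well. Check loading with PE-labelled anti-species antibody to catch an outlier before mixing the panel.

Since your QCs pass, the standard curves are already absorbing the MFI shifts. Bridging can probably shrink to one plate with both lots, running standards, blanks, frozen QCs and a few real samples. Accept on concentrations agreeing within about 20% and unchanged low-end sensitivity, and track those QCs to spot ageing in the big lot.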